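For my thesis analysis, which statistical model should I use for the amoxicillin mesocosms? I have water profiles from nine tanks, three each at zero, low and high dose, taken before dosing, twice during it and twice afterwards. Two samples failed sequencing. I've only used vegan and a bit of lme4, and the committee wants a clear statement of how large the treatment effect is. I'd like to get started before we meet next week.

Use a linear mixed model with dose, time and their interaction, and a random intercept for tank. It gives effect sizes with confidence intervals, and you can support it with PERMANOVA for the whole community. Keep the tanks with failed samples, since lme4 handles the gaps.

1. Choose one primary response before testing. Assuming these are 16S profiles, I'd rarefy to a common depth and use each sample's Bray-Curtis dissimilarity from its own tank's baseline, so the controls show normal drift. Make Shannon diversity secondary. If a failed sample was a baseline, that tank has no change score, so try resequencing it or make Shannon primary.

2. Load lmerTest and fit lmer(response ~ dose * time + (1 | tank)), with dose and time as factors. Use the four later dates for dissimilarity and all five for Shannon. Check the residuals, and keep the tank term even if you get a singular fit warning.

3. Use emmeans with Kenward-Roger degrees of freedom to compare each dose with control on each date. Make high dose versus control on the second dosing date your primary contrast. Shifts in water can build slowly at low doses and fade quickly with water exchange, so averaging dates could understate the effect. Your mesocosms may behave differently, which the separate estimates will show. For Shannon, subtract the baseline difference.

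4. Run adonis2 on dose separately for each date, report R², and check spread with betadisper. With nine tanks in three groups, R² averages 0.25 by chance alone. Test all three groups together, because a three versus three comparison cannot give a permutation p-value below 0.1. Avoid strata = tank for testing dose, as dose never varies within a tank.

Your committee statement can then read, "By the second dosing date, high-dose water communities had moved X Bray-Curtis units further from baseline than controls (95% CI A to B), compared with Y at the final sampling." Expect wide intervals with three tanks per dose.

If they want to know which taxa responded, add principal response curves with vegan's prc, although its permutation test needs balanced data. For next week, bring the contrast estimates and a plot with one line per tank, coloured by dose.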